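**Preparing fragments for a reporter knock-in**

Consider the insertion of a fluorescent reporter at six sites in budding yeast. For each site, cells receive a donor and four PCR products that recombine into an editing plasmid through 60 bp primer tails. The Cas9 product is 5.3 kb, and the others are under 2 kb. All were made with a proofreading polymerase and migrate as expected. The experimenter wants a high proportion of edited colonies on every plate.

Before transforming, re-amplify each purified, diluted fragment with 20-nucleotide primers matching its extreme ends. Long products can lack overlaps without visibly shifting on a gel, and yeast may then circularize a plasmid without Cas9. Avoid the tailed primers, which restore missing ends. If a fragment fails while an assembled control plasmid amplifies, remake it with another polymerase, such as PrimeSTAR GXL, and retest. Accept somewhat lower fidelity, since absent overlaps can cost more clones than mutations do. Evidence is limited, so confirm that the edited fraction improves.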